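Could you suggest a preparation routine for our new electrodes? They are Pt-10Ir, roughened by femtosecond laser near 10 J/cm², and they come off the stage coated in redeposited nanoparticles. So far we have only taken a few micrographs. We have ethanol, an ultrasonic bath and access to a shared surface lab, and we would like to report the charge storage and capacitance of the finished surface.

Plan on cleaning with a CO₂-snow jet. Even sixty seconds of sonication in ethanol can remove chunks of texture reaching 5–10 µm, depressing both your measurements while the surface appears undamaged. Snow gives comparable stability and usually better performance, with losses up to 2–4 µm.

First, image locations you can find again. Next, clamp each electrode and spray at about 30° to the stage. Revisit those locations, measure what is missing, and keep the gentlest setting that removes the nanoparticles. The fragment sizes rest on limited imaging, so your own paired pictures should decide.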